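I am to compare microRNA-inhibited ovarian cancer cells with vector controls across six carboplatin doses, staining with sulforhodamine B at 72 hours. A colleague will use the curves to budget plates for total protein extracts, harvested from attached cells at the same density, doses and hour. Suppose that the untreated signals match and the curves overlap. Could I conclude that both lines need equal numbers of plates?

The usual objection is that this stain measures protein instead of cell number, but protein is what my colleague will collect.

More interesting is the single early look at a slow process, since differences that take longer to develop get recorded as zero. Carboplatin curves can coincide at 72 hours and reveal marked resistance at 120, probably because fatally damaged cells remain attached for days. A claim of unchanged sensitivity would need that longer exposure, however well my replicates agreed.

That could well be happening in these cells. To mislead me, though, it needs a conclusion that depends on their eventual fate. These will be lysed at 72 hours, when a doomed cell contributes to the extract just as it does to the stain.

So yes, equal plate numbers would follow. I will run the assay as planned, in three independent experiments, and report comparable attached protein at each dose after 72 hours.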